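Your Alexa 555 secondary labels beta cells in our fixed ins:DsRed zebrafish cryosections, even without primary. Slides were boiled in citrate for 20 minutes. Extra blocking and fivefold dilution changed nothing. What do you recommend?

My best bet is that you are seeing surviving DsRed, so I would switch to an Alexa 647 secondary. DsRed shares a channel with Alexa 555, and in fixed sections it can stay fluorescent through a citrate boil that quenches GFP, so it could account for the whole beta cell signal. Nonspecific secondary binding should have weakened with a fivefold dilution.

Survival varies between lines and protocols, so confirm it in yours. Boil a section as usual, mount it without any antibodies, and image it beside your no-primary slide at the same settings. Equally bright beta cells clear the secondary. If they also glow across other channels, consider autofluorescence, which would persist in a DsRed-negative sibling and is usually weaker in far-red too. If the antibody-free section is dark, the secondary is responsible after all, so try a different, highly cross-adsorbed one.

For the next run, start the 647 secondary at 1:500 for an hour at room temperature, with a no-primary control from the same line. Alexa 488 is the fallback if you lack far-red, but check that channel first because immature DsRed emits some green. I would avoid boiling longer, which risks the sections without guaranteeing removal, and DsRed can resist lithium borohydride bleaching too.

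The leftover red may be a useful beta cell marker, although anti-DsRed or anti-insulin staining is more reliable for counting after retrieval.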